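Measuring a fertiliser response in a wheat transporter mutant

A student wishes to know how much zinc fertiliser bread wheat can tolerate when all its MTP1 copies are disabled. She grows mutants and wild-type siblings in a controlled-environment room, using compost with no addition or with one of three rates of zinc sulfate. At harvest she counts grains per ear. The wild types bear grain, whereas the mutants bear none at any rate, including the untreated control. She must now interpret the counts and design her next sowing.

A quick reading would declare the sterility unrelated to zinc, since it does not vary with dose. In fact, even the control is an overdose for this genotype. Wheat nodes need MTP1 to hold back excess zinc, and without it ordinary compost loads anthers and carpels enough to disable both. Extra replicates and donor pollen cannot help. Halving the soil's zinc restores stature without restoring selfed seed. The dose series must begin far lower.

1. Identify knockouts as young seedlings. From a selfed parent with one functional allele, screen 30 or more seeds per knockout required, and retain single-allele plants as fertile stock.
2. Wash the roots until no compost remains, because residues continue to supply zinc.
3. Plant mutants and wild types in equal volumes of sand and perlite.
4. Prepare a base solution of 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, pH 5.8.
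5. Add ZnSO₄ to 0.005 µM for the baseline, at which fertility should return. Give pilot groups progressively more, and feed all groups three times weekly to maturity.
6. Examine flowers just before they shed pollen. Iodine turns rescued pollen black, whereas a lack of starch and anthers little more than half their usual 4 mm suggest toxicity. Alexander stain is insufficient because some dead pollen reddens too.
7. Where baseline fertility is low, analyse anthers before revising the solution. Expect roughly 90 mg/kg zinc in compost-grown wild types and about three times that in poisoned mutants.

The threshold dose is unknown, and the rescue is sparsely documented, in a single cultivar, with medium and zinc altered together. Comparing seed set across doses in one medium lets the student verify the cause in her own line.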